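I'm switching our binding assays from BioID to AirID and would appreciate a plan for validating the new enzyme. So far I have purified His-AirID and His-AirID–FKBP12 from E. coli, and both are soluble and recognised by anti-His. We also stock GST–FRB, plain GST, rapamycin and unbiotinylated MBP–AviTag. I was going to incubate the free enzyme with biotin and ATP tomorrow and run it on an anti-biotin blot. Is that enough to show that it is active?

Add the MBP–AviTag to that tube, or you will probably get an empty lane whether the preparation is good or bad. The self-labelling familiar from BioID and TurboID is not detectable with free AirID.

Use a gel that separates MBP from the enzyme, and run substrate without AirID next to it. An enzyme-dependent biotin band at the MBP position shows that you have a functioning ligase. It shows no more than that, because wild-type BirA also modifies AviTag.

Your rapamycin system can then demonstrate proximity labelling. Let AirID–FKBP12, GST–FRB and rapamycin associate at 26 °C for an hour in buffer containing ATP and magnesium. Follow with three hours in 500 nM biotin. Set up comparisons lacking rapamycin, using free AirID, and using plain GST. Adjust the time until GST–FRB is plainly labelled while those comparisons stay faint.

You may also see biotin on AirID–FKBP12, since bait fusions can be labelled, but score GST–FRB. If MBP is positive and FRB negative, check binding and lysine accessibility, and try AirID at the other end of FKBP12.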